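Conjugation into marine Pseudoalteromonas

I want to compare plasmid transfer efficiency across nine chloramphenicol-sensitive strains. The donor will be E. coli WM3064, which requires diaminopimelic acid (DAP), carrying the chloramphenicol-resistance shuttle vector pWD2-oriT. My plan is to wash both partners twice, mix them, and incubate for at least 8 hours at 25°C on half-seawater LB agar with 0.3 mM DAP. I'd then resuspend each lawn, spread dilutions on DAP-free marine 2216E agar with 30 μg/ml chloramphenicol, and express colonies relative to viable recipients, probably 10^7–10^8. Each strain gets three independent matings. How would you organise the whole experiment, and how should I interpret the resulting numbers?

Your donor is also chloramphenicol resistant, so the absence of DAP is all that keeps it off the selection plates. Could DAP carried over from the mating let it grow? That would take a continuing supply, whereas resuspension, dilution and diffusion into the agar reduce 0.3 mM to a trace. WM3064 has a dapA deletion that does not simply revert, and growing cells lyse without DAP. The counterselection is sound, and I would go ahead.

Grow the donor with DAP and chloramphenicol, and harvest all recipients at a similar growth phase. Wash them in a half-seawater medium and mix at one fixed ratio. Use the same mating time throughout, such as 8 hours, and run all nine strains together on each of three days from fresh cultures. Include the usual donor-only and recipient-only controls.

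Resuspend each lawn in a fixed volume. Plate tenfold dilutions on DAP-free 2216E with chloramphenicol for transconjugants, and without it for total recipients, so that both counts come from the same suspension after mating. Incubate at 25°C for roughly two to four days, then restreak several colonies per strain and confirm the plasmid by PCR.

Divide transconjugants by total recipients, correcting for dilution and volume. For example, 500 transconjugants among 5 × 10^7 recipients gives 10^-5. Show the three values and their geometric mean, and compare strains on log-transformed data with day as a block. Report a zero as below the detection limit, which would be 10^-7 to 10^-8 if you plated the whole suspension, and tenfold higher if you plated a tenth.

Consistent differences of tenfold or more are convincing, while twofold or threefold differences may be ordinary variation. The ranking tells you how readily each strain receives and establishes this plasmid under your conditions, which is what you need when choosing strains for genetic work.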